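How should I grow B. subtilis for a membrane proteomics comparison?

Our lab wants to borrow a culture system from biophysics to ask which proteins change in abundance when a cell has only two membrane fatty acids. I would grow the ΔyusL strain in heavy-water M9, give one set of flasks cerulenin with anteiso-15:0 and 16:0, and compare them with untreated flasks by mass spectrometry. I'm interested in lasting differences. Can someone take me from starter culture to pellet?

The choice that matters most is when you take the pellet. It is tempting to stop after two 1:20 passages, since only 1/400 of the starting lipid should remain. The cells do go from seven detectable fatty acids to two, but getting rid of the native ones and becoming used to the supply reportedly takes five to eight passages. With an early pellet, you could mistake temporary adjustment for a lasting protein change.

1. Make M9 with 2% unlabeled glucose and 5 mM L-tryptophan, and grow at 37°C. Take untreated cells through 0%, 50% and 90% D2O using 1:100 passages. These don't count toward the five to eight.

2. Titrate your cerulenin, because potency is said to vary with supplier and batch. The right dose stops growth on its own and allows it when fatty acids are added.

3. Save a starter sample. Move the cells into the 90% D2O medium with 8 mg/L of each fatty acid, 10 g/L fatty-acid-free BSA and freshly prepared cerulenin at 50 µg/mL, adjusted to your titration.

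4. Set up the same culture minus fatty acids. It should not grow. If it does, titrate fresh inhibitor and repeat the setup. This control can't detect a trickle of synthesis, so you still need the lipid analysis.

5. At an OD600 of 0.8–1.0, note the elapsed time, take a sample and dilute 1:20. Run GC/MS on all the samples, including the starter.

6. Compare the unsupplied native chains with a threshold chosen for your experiment. Keep going if they are too high or the elapsed times are still shifting. For stubborn peaks, test medium plus BSA without cells. Don't wait for fed cells to match untreated ones, because rescued growth is slower.

When the lipid profile passes and the timing holds steady, harvest both groups at the same OD, wash off the BSA thoroughly, and submit those pellets.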